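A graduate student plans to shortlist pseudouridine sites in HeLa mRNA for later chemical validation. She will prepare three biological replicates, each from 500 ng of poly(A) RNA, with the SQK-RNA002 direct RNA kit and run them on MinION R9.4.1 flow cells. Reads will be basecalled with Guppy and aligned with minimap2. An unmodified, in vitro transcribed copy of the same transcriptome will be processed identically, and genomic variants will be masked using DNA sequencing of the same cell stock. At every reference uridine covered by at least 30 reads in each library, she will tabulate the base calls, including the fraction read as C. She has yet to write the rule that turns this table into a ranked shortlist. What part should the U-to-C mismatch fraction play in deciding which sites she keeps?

Pseudouridine changes the current as RNA passes through an R9.4.1 pore, and Guppy often interprets that change as a C. The reads at any site, however, come from both modified and unmodified molecules. Some unmodified ones are miscalled as C, while modified ones may be called as C, called correctly as U, or recorded as deletions. The C fraction therefore depends on both how many molecules are modified and how visible the modification is in that sequence.

Consider an imaginary site that is fully modified, but where pseudouridine produces a C only a fifth of the time. Another is just 40 percent modified, but produces a C four fifths of the time. Ignoring background, they read as 20 and 32 percent C, so the less modified site ranks higher. The unmodified transcripts cannot correct this, because they show only how ordinary uridine behaves. Molecules with many miscalls may also fail quality filtering or alignment more often, which would further understate modification.

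Could a high fraction be spurious? A genomic C allele would produce one, but she has masked variants using the same cell stock. A difficult sequence would too, but that error should also appear in the in vitro copy. Sampling noise remains, since three C calls among 30 reads already make 10 percent, and she will examine a great many uridines. Finally, another modification at or near the site could disturb the current. Her chemical validation is the right place to settle that.

She should therefore make the excess of C calls over the unmodified control her main criterion. She can test the counts at each site, allowing for variation between replicates and controlling the false discovery rate, and keep sites with an excess in all three replicates. Ranking these by the lower confidence bound of the excess stops thinly covered sites from winning by luck.

I am fairly confident that this will enrich for real pseudouridines. The ranking expresses strength of evidence, though, so she should not read it as percent modification or treat omitted sites as unmodified.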